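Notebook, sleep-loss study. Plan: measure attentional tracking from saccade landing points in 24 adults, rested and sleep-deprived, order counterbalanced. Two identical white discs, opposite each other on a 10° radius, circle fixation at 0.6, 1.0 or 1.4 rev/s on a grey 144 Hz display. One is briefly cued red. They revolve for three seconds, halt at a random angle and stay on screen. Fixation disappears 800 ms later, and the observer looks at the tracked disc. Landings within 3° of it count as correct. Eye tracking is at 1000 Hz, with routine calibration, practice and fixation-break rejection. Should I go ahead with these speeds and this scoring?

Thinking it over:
At the fastest speed, each disc advances 3.5 degrees around the circle per frame, about 0.6° of visual angle, so the display gives no ambiguity about which disc went where. With only two discs, 1.4 rev/s should be demanding but trackable for most rested adults, and 0.6 gives me an easy condition. That range leaves room for sleep loss to show.

Could tired eyes fail the scoring even when tracking succeeds? Sleep loss slows saccades and may add scatter, but these go to a visible disc that has been still for 800 ms. Ordinary undershoot at 10° is around a degree, comfortably inside my window, and the other disc is 20° away. The landing is essentially a choice between two discs, which suits a measure of tracking accuracy. The pause adds a brief demand to hold attention on the target, but it is the same at every speed.

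Could someone be right without tracking at all? In exactly three seconds, my speeds give 1.8, 3.0 and 4.2 revolutions. The target would finish 72 degrees short of its starting point, exactly on it, or 72 degrees past it, while the other disc would be at least 108 degrees away. Choosing the disc nearest to where the red cue appeared would therefore succeed on every trial. I wrote that they halt at a random angle, but with fixed speed and duration, that randomness can only come from the starting position, which leaves the shortcut intact. Observers might not discover it, yet the return to the cued spot at 1.0 rev/s is easy to notice, and a sleepy person using it would look unimpaired.

I'll go ahead with these speeds and the 3° criterion, with one change. Each trial will run for three seconds plus a uniformly random fraction of one revolution, so the final position is independent of the cue position. I'm sure of the arithmetic, and reasonably confident that accuracy will then reflect tracking in both sessions.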